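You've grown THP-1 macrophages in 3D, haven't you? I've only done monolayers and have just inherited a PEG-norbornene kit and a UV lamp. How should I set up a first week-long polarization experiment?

I haven't grown cells myself, but I'd encapsulate the THP-1 as monocytes, then differentiate and polarize them in the gel. Macrophages lifted from plastic can survive photocuring poorly, possibly because they are more sensitive to radicals. This varies between labs, so check viability with your kit.

Follow the kit recipe if you have it. Otherwise, start with 4 to 5% PEG-norbornene, an MMP-cleavable crosslinker at about 0.8 thiols per norbornene, 1 to 2 mM thiolated RGD adhesion peptide and 0.05% LAP. Check that the lamp emits 365 nm, since a 254 nm germicidal lamp will kill the cells. Try 5 to 10 mW/cm² for one to two minutes, or longer with Irgacure 2959.

Cast cell-free gels first and soak them overnight. If they don't hold, suspect oxidized crosslinker, then a weak lamp or old initiator.

- On day 0, resuspend monocytes in precursor at 5 million cells/mL. Cure 30 µL discs in silicone molds, transfer to 0.5 mL medium each and replace it after 30 minutes with medium containing 200 nM PMA. Keep a few gels without PMA.
- On day 1, run a live/dead stain on spare gels, aiming for about 80% viability or better.
- On day 3, wash at least twice and rest in PMA-free medium. Recheck viability, and confirm differentiation by CD11b and CD68 staining of cells released with collagenase, against untreated gels and your usual macrophages.
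- On day 4, give one group 100 ng/mL LPS plus 20 ng/mL IFN-γ, another 20 ng/mL each of IL-4 and IL-13, and a third medium alone. Use six gels per group, with matched monolayers.
- On day 5, freeze supernatants, harvest half the gels for RNA and refeed with stimuli.
- On day 7, collect the remaining samples and check viability in spares.

Measure TNF and CXCL10 for the inflammatory state, and MRC1 and CCL22 for the IL-4 response, which is often modest in THP-1. Crush gels directly in TRIzol, pooling replicates if yields are low.

Rounded cells are normal in these gels. If viability is poor, check it before casting, then reduce light or initiator.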